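Reading hastily, I would take long mitochondria in dye-stained Arabidopsis to be the plant's normal ones. Yet MitoTracker Red can make them look longer than genetically encoded markers do, possibly through altered membrane voltage or nonspecific binding. Every stained control shares the bias.

I could likewise blame an actin drug alone when endothelial secretory granules fuse into each other. But the effect needs the labelling antibody too, which traps cargo and probably stalls membrane retrieval. In each case, the means of looking contributes to the finding.

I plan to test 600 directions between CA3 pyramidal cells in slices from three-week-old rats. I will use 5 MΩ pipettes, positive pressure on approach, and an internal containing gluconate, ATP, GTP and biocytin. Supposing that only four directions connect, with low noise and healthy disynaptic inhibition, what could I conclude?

I would have no synapse that had escaped contact with my equipment, and a disturbance common to all samples passes for normality. My pipette fluid stands where the dye and antibody stood. If it silences synapses, I would credit the circuit with a sparseness that I had caused.

Whole-cell recording can indeed mask these connections, possibly through spilled ATP and GTP, giving 1% or less where nucleotide-free pipettes or voltage imaging find 4–5%. The size is poorly established, and healthy inhibition doesn't exclude it. I could therefore claim only a detection rate with this solution.

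I'll interleave standard and ATP/GTP-free internals in separate, matched slices, roughly 500 directions each, watching for rundown. I'll also trace the fills, since frequent contacts between apparently unconnected cells would argue against severed axons.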